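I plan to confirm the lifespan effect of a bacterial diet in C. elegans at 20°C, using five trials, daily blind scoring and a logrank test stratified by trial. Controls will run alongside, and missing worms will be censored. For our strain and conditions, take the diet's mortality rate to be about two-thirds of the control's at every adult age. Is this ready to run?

Whenever one test gathers evidence from a whole lifetime, ask whether some ages will undermine what others show. That requires a difference that disappears or reverses with age. It occurs with E. coli diets at 25°C, where the effect is mostly early and logrank can miss a 15% change in mean lifespan, so an early-weighted Wilcoxon test is preferable there.

Your mortality ratio, however, stays constant. Late deaths reinforce the early ones, and this is precisely the condition under which logrank works best.

Go ahead with the stratified logrank test as your primary analysis, and report the hazard ratio and mean lifespans with their confidence intervals.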